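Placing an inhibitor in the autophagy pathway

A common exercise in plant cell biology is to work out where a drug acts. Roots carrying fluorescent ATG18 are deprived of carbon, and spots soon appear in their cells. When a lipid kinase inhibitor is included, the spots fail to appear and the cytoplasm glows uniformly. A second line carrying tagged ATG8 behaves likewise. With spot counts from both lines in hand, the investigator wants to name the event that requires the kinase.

Most people would begin with the earliest marker that turned diffuse and declare that its recruitment had failed. Yet a spot is visible only when enough molecules gather to outshine their surroundings. Protein distributed among many minute membranes gives a uniform glow too, even if more of it is bound than before. Binding and lipidation therefore need their own measurements.

1. Prepare unstarved roots, starved roots with vehicle, and starved roots with inhibitor. Keep the lines, dose and timing used for microscopy, and include an early point near 30 minutes.
2. Grind in cold sucrose buffer without detergent. Clear twice at 1,600 × g for 15 minutes, reserve some lysate, and spin the rest at 137,000 × g for 20 minutes.
3. Immunoblot lysate, supernatant and pellet for several early proteins, including ATG18 and the ATG12–ATG5 conjugate. The lysate exposes changes in abundance or conjugation.
4. Verify that PIP2;7 sediments and UGPase stays soluble. Within each experiment, calculate relative membrane association as (target/PIP2;7 in the inhibitor pellet) ÷ (target/PIP2;7 in the vehicle pellet).
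5. Separate ATG8 from its lipidated form, ATG8–PE, on a 13% gel with 6 M urea. The correct band is missing from an atg5 null. Turnover lowers it later, so use a time course with and without concanamycin A to distinguish production from degradation.

The ratio in step 4 matters most. A clear fall below one, with unchanged totals, supports defective recruitment or retention. A value near or above one, with less ATG8–PE, suggests that the block follows binding and lies at or before lipidation. If ATG8–PE also persists, suspect an assembly defect. Arabidopsis lipidates ATG8 even without ATG13 or ATG9, so lipidation cannot certify normal initiation.

Tiny stalled structures remain an inference. Test for aggregates by flotation and for location by immunoelectron microscopy. Finally, check viability, confirm lipid depletion with a reporter, and seek genetic support, since inhibitors can have other targets.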